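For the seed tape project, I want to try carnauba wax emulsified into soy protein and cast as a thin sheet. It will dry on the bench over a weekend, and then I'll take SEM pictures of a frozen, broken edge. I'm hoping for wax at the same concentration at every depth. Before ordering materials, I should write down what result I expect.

I may see an unlayered edge whether or not the wax is uniform. With candelilla wax in pea protein, fracture SEM shows no layers while stained optical sections show three. I can't assume soy and carnauba behave likewise, so I'll test them.

I'll order Sudan Red III and dye the wax before emulsifying. Evenly cut sections, air side marked, will go beside a lipid-free control under differential interference contrast at 200×, then bright field. Both faces get SEM too. The sheet passes as dispersed only with uniform redness and no apparent coating.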